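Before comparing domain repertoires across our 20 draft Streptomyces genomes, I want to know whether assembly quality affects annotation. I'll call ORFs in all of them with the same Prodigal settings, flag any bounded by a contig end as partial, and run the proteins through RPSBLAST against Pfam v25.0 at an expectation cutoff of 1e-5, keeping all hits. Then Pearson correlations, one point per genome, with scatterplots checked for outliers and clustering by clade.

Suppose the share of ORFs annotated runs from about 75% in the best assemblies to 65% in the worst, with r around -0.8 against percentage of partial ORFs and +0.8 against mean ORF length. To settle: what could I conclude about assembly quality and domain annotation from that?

I could conclude that, with this pipeline, more fragmented assemblies have a smaller share of their ORFs annotated, by about ten percentage points from best to worst. Provided the plots show no dominating outlier or split by clade, assembly quality needs to be accounted for when I compare repertoires.

With 20 genomes, a correlation of magnitude 0.8 has a 95% interval of roughly 0.55 to 0.9, so the association is clear even though its strength is imprecise. There is also a direct mechanism. Contig breaks cut genes into pieces, and some pieces contain only linker sequence or too little of a domain to be recognised. The same breaks raise the partial percentage and lower mean ORF length, so the two correlations are largely two views of one effect.

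Could the 1e-5 cutoff be producing the trend by rejecting weak matches from short fragments? For a looser cutoff to erase it, most of the extra unannotated ORFs would need to have true hits just short of the threshold. Some will, but fragments retaining most of a domain usually pass comfortably, and those with little or none cannot be rescued at any sensible setting. Moving to 1e-3 lowers the required score by only about seven bits, and would add weak hits in the good assemblies too. It might narrow the gap a little, but a match lost because its gene was truncated is part of the very effect I am measuring. The cutoff can stay.

The ten-point drop does not translate directly into that many lost domain families, since splitting genes also enlarges the denominator. For the repertoire comparison, I will carry the percentage of partial ORFs as a covariate, and check apparent absences or copy-number differences in the poorest assemblies before calling them biological.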